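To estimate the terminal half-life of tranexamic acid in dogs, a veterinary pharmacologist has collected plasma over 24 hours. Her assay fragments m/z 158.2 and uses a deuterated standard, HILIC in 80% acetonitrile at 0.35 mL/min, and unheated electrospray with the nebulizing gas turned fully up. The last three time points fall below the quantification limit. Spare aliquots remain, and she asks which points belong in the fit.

Try reassaying through the acetonitrile adduct before fitting anything.

**1. Why might the late samples be measurable?**

Fast flow and strong nebulization can divert almost all signal from 158.2 to the adduct at 199.3. Harder drying may not reverse this.

**2. How should she proceed?**

She should scan on-column and, if the adduct dominates despite strong drying, quantify 199.3 → 95.1 against the deuterated standard's adduct.

**3. Which points then count?**

She should fit terminal points above the newly validated limit. It may be severalfold lower, but that needs checking on her instrument.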